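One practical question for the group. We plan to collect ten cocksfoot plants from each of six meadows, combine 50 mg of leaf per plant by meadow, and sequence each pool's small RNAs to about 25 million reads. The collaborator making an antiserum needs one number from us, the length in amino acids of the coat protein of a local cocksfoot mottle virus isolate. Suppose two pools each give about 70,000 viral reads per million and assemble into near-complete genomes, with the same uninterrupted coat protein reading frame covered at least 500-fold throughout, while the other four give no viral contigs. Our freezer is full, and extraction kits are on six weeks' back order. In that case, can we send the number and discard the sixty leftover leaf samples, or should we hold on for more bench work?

At 70,000 viral reads per million, each positive pool contributes about 1.75 million viral reads, so the issue is whether anything could make such a well-supported reading frame the wrong length.

Pooling ten plants could blend several variants into a consensus that belongs to no single isolate. That would matter for a complete haplotype, but substitutions ordinarily leave protein length unchanged, and two meadows independently give the same frame. A rare length variant would not invalidate the length of the prevailing local form.

Small RNAs cover genomes unevenly, and an assembly can acquire a false indel or borrow sequence from a reference where reads are scarce. Here the entire frame is uninterrupted and covered at least 500-fold in both assemblies, leaving no thin region for Sanger sequencing to resolve. The start codon would be assigned from sequence by either method, so resequencing would not improve that assignment.

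Contamination is also a poor explanation. Index misassignment usually produces a small fraction of the source signal, whereas these pools are equally rich in virus, and the other four yield no viral contigs. Those negative pools do not prove that their meadows are free of infection, but prevalence has no bearing on the requested number.

The leftover leaves could identify individual infected plants or supply inoculum or template for cloning. None of that has been requested, and keeping them would mean occupying a full freezer for at least six weeks for work very unlikely to change the answer.

If the results come out as described, send the length translated from the shared coat protein reading frame and discard the sixty samples. Confidence is high, and no further bench work is needed.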